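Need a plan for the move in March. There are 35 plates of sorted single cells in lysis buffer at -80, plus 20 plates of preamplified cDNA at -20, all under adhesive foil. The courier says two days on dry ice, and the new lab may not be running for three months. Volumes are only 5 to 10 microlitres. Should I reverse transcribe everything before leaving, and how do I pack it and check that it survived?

I'd ship the lysates as they are, since three months at -80 is normally fine. Reverse transcribe first only if reliable -80 storage is doubtful.

1. Arrange an alarmed freezer at the destination.
2. Check that the foil is rated for -80, and press it down without thawing. Bag plates with rigid covers so pellets can't puncture them.
3. Split experimental groups across two insulated boxes, each with a logger and five days of dry ice (roughly 15 to 20 kg). Ship on a Monday, with cDNA boxed separately to prevent contamination.
4. On arrival, check the ice, loggers and seals. Spin plates before opening.
5. Process a spare lysate plate and assay a few cDNA wells now, then compare matched samples afterwards. Consistent delays over one cycle or more dropouts suggest damage.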